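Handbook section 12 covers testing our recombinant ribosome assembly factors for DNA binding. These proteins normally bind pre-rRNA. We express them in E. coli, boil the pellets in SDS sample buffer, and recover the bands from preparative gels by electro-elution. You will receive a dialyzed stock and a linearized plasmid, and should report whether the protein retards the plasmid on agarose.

These are RNA binders made in bacteria, whose RNA can survive this purification and conceal DNA binding.

1. Digest half the stock with RNases A and T1 (30 minutes, 37°C), and mock-incubate the remainder for comparison.
2. Verify solubility and RNA removal (stained gel, A260/280 around 0.5–0.7 after cleanup), because precipitation or leftover RNA can produce false negatives.
3. If either check fails, try anion exchange or on-column urea washes with refolding, which need no enzyme.
4. Titrate both halves against plasmid to reveal masking. Include plasmid with RNase only, since RNase A can bind DNA.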